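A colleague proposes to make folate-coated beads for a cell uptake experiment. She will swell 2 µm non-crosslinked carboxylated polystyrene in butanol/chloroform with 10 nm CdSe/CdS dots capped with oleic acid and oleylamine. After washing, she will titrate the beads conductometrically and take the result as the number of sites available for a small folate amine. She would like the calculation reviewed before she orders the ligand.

The titration should be replaced, because it will suggest roughly ten times the sites she can use. With this loading method the dots accumulate at the bead surface, and small-amine coupling falls to about a third of its former level. The titrated total nevertheless increases, so her result would look reassuring. The figure for unloaded beads would also be too high.

She should count sites on the loaded beads with N-APPA, an amine whose tag can be released into solution. A 5 mg portion gets 1 hour with excess EDC/sulfo-NHS in MES (pH 5), followed by a night with 0.2 µmol of N-APPA in phosphate (pH 8). After washing, 45 minutes in 4 mM TCEP releases 2-thiopyridone, which she reads in the supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹). With a 1 mL release volume and a 1 cm cell, absorbance times 25 gives nmol/mg. That dose tops out at 40 nmol/mg, so a second portion should receive more to confirm a plateau.

She should base the folate order on that plateau value.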